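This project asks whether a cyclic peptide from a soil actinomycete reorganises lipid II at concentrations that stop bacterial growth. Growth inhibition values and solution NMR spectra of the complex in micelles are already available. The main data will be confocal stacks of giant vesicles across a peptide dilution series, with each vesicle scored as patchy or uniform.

Every score will arise from a chemically altered target, so a uniform vesicle may reflect either the peptide's behaviour or obstruction by the dye. Conventional lysine labelling can conceal clustering when a ligand engages the pentapeptide. We will treat the stem as potentially involved, because micelles may distort contacts and side-chain motion does not show that the backbone is free.

**Probe.** The primary analysis will use omega-tail-labelled lipid II. We will phosphorylate omega-azido undecaprenol and incubate it with UDP-MurNAc-pentapeptide, UDP-GlcNAc, MraY and MurG. The resulting azido-lipid II (0.1 mM) will react with NBD-alkyne (0.3 mM), copper sulfate (0.1 mM), THPTA (0.5 mM) and ascorbate (1 mM) in 1:1 water/methanol overnight at room temperature, protected from light. DEAE cellulose purification and a phosphate assay will follow.

**Imaging.** DOPC vesicles carrying about 0.4 mol% probe will be electroformed in 300 mM sucrose and transferred into peptide in 300 mM glucose on BSA-coated slides. Under 488 nm excitation, only patches absent from untreated samples will count.

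**Confirmation.** Any claim about assembly will require native lipid II. We will measure solid-state NMR transfer between separately nitrogen-15- and carbon-13-labelled peptide, using 0.5 mol% lipid II to limit contacts from crowding. Membranes without lipid II will serve as controls.

**Negative results.** Uniform vesicles will prompt a second label position and a binding comparison between probe and native lipid. Preserved binding will not count as preserved assembly. If only the native lipid supports assembly, we will suspect the probe.

**Relevance.** We will repeat the series in 1:1 DOPC/DOPG with and without 1 mM calcium, since pure DOPC can produce behaviour absent from bacteria. Onset will be compared with the minimum inhibitory concentration.

**Limits.** The choice of site rests on sparse, qualitative evidence, and tail contacts could be disturbed. We will not infer oligomerisation or a killing mechanism from patches alone.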